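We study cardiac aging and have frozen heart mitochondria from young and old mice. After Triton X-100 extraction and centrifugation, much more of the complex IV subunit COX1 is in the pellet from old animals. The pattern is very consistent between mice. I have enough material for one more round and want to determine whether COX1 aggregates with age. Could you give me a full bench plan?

A pellet band arises from anything that still sediments after extraction. For an integral membrane protein such as COX1, that can include resistant aggregates, loose assemblies and incompletely dissolved membrane. Any of these could change reproducibly with age, so spend your remaining material on comparing sonicated and unsonicated extracts.

1. Bring every preparation to 1 mg/mL protein in buffered saline containing protease inhibitors and your usual Triton concentration. Leave it on ice for 30 minutes.
2. Remove an input sample and halve the remainder. Give one half eight 5-second sonication pulses on ice, avoiding warmth and foam. This is the decisive step, and it must happen in detergent, ahead of the spin. Sonicating a pellet in urea comes too late to affect the separation.
3. Spin all tubes for 20 minutes at 20,000 × g and 4°C, and collect the supernatants.
4. Rinse each pellet twice with PBS. Restore its original lysate volume with buffered 8 M urea and 1% SDS, then shake hard for an hour.
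5. Blot equal volumes and compute pellet/(pellet + supernatant) for each half. Verify that the fractions account for the input. Report total COX1 separately, as it may decline too.

Tune the sonicator on a small portion first. SOD2 and an unaffected membrane protein, such as VDAC, should dissolve, while a protein known to aggregate in your old samples should still sediment. If unsure, add pulses until the COX1 share stops falling while those controls hold.

An age difference that survives supports aggregation. If it vanishes while the known aggregate remains, describe detergent-insoluble but sonication-sensitive COX1, which is not necessarily properly folded. The evidence behind this approach covers few proteins in cell lysates, so your paired samples must establish what happens in heart.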